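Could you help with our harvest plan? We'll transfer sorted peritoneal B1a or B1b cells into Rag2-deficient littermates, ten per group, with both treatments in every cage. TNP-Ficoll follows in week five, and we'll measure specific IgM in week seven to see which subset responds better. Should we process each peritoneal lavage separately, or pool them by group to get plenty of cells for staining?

Cage effects would be most people's concern, but your mixed housing spreads those across both treatments.

I'm more interested in the seven weeks between defining your groups and judging them. Given time to grow or differentiate, an inoculum can become something else, and to a different extent in each animal. The treatment name then says little about what produced the result.

Your B1a mice could develop a sizeable B1b population, possibly because cells shed CD5, possibly because a few contaminants thrive. They might then match the B1b mice in titer, hiding a real difference. Not every lab sees this, so check it in yours. A pool could show that mixing had occurred, but you would lose the link to each animal's antibody.

Keep the lavages separate, and count B1a and B1b cells in every one. Identify B1 cells without CD5 first, then set the CD5 boundary using a staining control and intact wild-type cells. Multiply each subset's fraction of live cells by that mouse's live cell count. Plot its TNP-specific IgM against each number, calculate Spearman correlations, and examine the groups individually too, because a gap between groups can create a pooled correlation.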